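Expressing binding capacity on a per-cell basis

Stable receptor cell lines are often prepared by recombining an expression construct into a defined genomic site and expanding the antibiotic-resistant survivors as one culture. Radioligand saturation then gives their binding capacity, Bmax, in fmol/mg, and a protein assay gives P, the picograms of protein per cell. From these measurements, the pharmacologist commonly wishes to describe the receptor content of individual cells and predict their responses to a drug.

A quick calculation that gives every cell roughly the average can exaggerate how many cells respond while understating the receptor content of those that do. Neither targeted integration nor resistance guarantees uniformity. For certain receptors, one culture contains both apparently empty and heavily expressing cells.

The effect can be large. With a negative fraction f and a coefficient of variation (CV) c among expressers, the overall CV is √[(c² + f)/(1 − f)]. If half are negative, a CV of 35% becomes about 110%.

Use M = 0.602 × Bmax × P for the mean alone, and regard the shape as open. Determine it by cytometry or imaging of the compartment the radioligand reaches, with parental cells as the negative control. Then sample from the background-subtracted signals, rescaled to average M.

Before such measurements exist, model f = 0, 0.25 and 0.5 with trial values of c from 0.35 to 1.5, always giving expressers a mean of M/(1 − f). Conflicting predictions make measurement essential. Rely on the narrow model alone once staining shows a single tight positive peak.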